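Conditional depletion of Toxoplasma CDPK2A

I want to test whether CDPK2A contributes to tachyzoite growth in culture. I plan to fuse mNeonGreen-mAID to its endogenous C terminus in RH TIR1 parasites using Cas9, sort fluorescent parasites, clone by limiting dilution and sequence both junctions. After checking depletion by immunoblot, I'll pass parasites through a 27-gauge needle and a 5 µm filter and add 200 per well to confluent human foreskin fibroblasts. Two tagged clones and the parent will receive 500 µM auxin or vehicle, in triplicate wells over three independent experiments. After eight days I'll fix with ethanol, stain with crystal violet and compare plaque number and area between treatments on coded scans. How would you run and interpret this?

Plaques accumulate the effects of invasion, replication and egress, so they suit a broad question about growth. Auxin at 500 µM could affect parasites or fibroblasts, but the treated TIR1 parent tests that. Needle passage and filtration may leave different fractions of each strain viable, yet splitting one suspension between auxin and vehicle largely cancels this. Two sequenced clones make an incidental mutation a less likely explanation.

What does not cancel is the tag itself. Comparing auxin with vehicle assumes that the vehicle-treated fusion provides normal CDPK2A activity. In this kinase family, the calcium-binding regulatory region lies toward the C terminus, where a bulky fusion could interfere. Tagging may also replace the native 3′ untranslated region or permit some degradation without auxin. If the protein is already largely inactive, removing it could change little, even though it matters for growth. Both clones would share that defect, and fluorescence, correct junctions and a disappearing band would all look reassuring. The parent's plaques can reveal this, provided I compare across strains as well as between treatments.

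Incomplete depletion could also give a false negative, since a little kinase may suffice. The immunoblot limits that concern without eliminating it, so it affects how strongly I would word a null result.

I would run the experiment as designed, with one addition to the analysis: compare each tagged clone with the parent in vehicle before interpreting auxin, relying on absolute plaque area because counts depend on inoculum viability. A normal baseline followed by an auxin defect exceeding any in the parent would give me good confidence that CDPK2A contributes. A normal baseline with no response would suggest that it tolerates substantial depletion. Small plaques in both conditions would suggest a compromised allele, needing wild-type complementation before any conclusion, and should not be read as dispensability. I cannot predict whether the tag will do harm, but these wells should show it.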